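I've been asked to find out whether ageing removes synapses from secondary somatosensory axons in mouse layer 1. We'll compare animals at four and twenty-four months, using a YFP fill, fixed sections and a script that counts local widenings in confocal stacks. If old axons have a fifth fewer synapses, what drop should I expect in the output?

The script knows geometry and nothing about contents, so it will accept any object of the right form. Pollen counters have this trouble: stained blobs, probably expelled cytoplasm, get scored as viable grains, flattering the genotypes that have more of them.

My blobs would be swellings with no synapse. If their number stays constant, the drop will be smaller than a fifth. If they multiply with age, I could wrongly report no loss. I don't know that they do, or whether age changes the share of synapses hidden between swellings. So I can't predict the drop.

A size cutoff helps with pollen, but on these axons no size guarantees a synapse. Nor can I borrow a correction, since published results are mixed. I'll request correlated electron microscopy at both ages, and check swellings and shafts. For each age, I'll multiply raw density by the share of swellings that are synaptic and divide by the share of sites detected. Otherwise, I'll report varicosity density, with a sensitivity range letting both shares differ by age.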